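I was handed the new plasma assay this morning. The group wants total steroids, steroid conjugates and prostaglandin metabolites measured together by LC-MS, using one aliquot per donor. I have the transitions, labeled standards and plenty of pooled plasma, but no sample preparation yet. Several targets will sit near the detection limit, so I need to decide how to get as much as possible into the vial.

If I simply crash the proteins, whatever they bind may sink too. My instinct is phosphoric acid, but that can cost recovery. I'll digest them instead, giving the spiked plasma 15 minutes at 37 °C with 0.4 mg/mL proteinase K and 5 mM calcium chloride. Only then will I add half a plasma volume of 0.1 M ZnSO4 and one volume of cold methanol, spin, and dilute the supernatant to 25% methanol for HLB. The benefit isn't widely confirmed, so I'll check raw endogenous peak areas against undigested portions of my pool.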